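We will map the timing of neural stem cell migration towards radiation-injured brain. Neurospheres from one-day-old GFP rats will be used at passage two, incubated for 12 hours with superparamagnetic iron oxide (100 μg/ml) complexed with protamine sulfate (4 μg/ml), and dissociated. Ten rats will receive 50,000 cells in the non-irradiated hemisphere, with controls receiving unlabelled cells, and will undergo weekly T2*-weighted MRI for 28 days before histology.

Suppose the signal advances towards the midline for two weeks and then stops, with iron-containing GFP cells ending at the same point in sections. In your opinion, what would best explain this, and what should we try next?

Let's imagine we report a stall and turn out to be wrong. Could iron have disabled the cells? This loading is generally well tolerated, and two weeks of movement with GFP cells still present argues against serious toxicity. Our unlabelled grafts would also expose it, since their GFP cells would travel farther.

What could escape a comparison of MRI with iron staining? We label intact spheres, so inner cells may get little iron, and division dilutes it further. Both methods could miss iron-poor cells moving ahead. For that to explain the stop, however, the visible cells would have to halt while the rest continued, and dilution alone should give a fading front. It is a secondary possibility that we can settle by searching our existing sections for GFP alone, including the irradiated hemisphere.

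The best reading is therefore that the tracked cells really stopped. Most likely they lost motility as they differentiated, while the attraction from a distant injury was too weak or short-lived to sustain them. The endpoint alone can't separate those causes.

We should first compare GFP fronts between labelled and unlabelled grafts, staining for nestin, doublecortin, GFAP, Olig2 and Ki67, plus Iba1 for rejection. Then we should vary graft distance and time since irradiation, measuring SDF-1 along the route and including sham-irradiated rats to test whether movement is injury-directed. Stopping two weeks after grafting regardless would implicate the cells or their rejection, stopping at a fixed time after irradiation would implicate a fading cue, and stopping at one landmark would suggest a barrier.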